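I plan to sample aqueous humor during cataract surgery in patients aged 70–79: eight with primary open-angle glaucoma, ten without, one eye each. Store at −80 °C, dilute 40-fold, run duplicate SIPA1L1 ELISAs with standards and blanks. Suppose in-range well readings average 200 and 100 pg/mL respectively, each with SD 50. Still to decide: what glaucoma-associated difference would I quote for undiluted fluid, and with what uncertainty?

I would quote SIPA1L1 as **4.0 ng/mL higher in glaucoma, with a 95% confidence interval of about 2.0 to 6.0 ng/mL**, in undiluted aqueous humor.

The 40-fold dilution scales both means and SDs. The glaucoma mean becomes 8.0 ng/mL and the control mean 4.0 ng/mL, each with an SD of 2.0 ng/mL. I take these SDs to describe variation between patients after averaging duplicates, so the sample sizes are eight and ten.

The standard error of the difference is 2.0 × √(1/8 + 1/10) = 0.95 ng/mL. With 16 degrees of freedom, the critical t value is 2.12, giving a margin of 2.0 ng/mL. The test statistic is about 4.2, with a two-sided p just below 0.001. Random pipetting and well-to-well error already contribute to the SDs and need not be added again.

Could age account for the difference? Everyone is between 70 and 79, so the group means will probably differ by only a year or two. Even with a three-year gap, the protein would have to rise by roughly 25% per year to produce this doubling, which is implausibly steep for normal aging. The narrow age window is adequate protection, and the unadjusted estimate stands.

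The report will give 8.0 versus 4.0 ng/mL, an approximately twofold elevation associated with glaucoma among cataract patients in their seventies, alongside the difference and its interval.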